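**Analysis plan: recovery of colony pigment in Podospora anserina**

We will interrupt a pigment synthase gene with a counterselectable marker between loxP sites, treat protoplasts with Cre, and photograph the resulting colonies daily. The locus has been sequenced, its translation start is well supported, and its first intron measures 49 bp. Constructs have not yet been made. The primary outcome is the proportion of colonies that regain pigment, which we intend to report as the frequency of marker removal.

**Design requirement.** Pigment can stand in for excision only if the excised allele works. The insertion will therefore lie about 7 bp upstream of the start codon, with no deletion, minimal cloning sequence and no added start codon. The intron is rejected because a residual loxP can considerably reduce function there despite preserved splice signals, making colour counts underestimate excision. The upstream site can give equally complete inactivation with nearly normal recovery.

**Genotype assignment.** PCR will use two flanking primers and one cassette primer. A product of wild-type length plus the scar identifies excision. Native length identifies leftover wild-type nuclei, and excised and cassette bands together suggest mixed nuclei.

**Calibration.** Because the placement evidence is narrow and laboratories disagree, we will test it at this locus. Several confirmed excisants, the disrupted parent and wild type will be grown from equal inocula. Their pigment onset and intensity will determine the scoring day and threshold.

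**Reporting.** A sample without Cre will establish background. Any remaining pigment deficit in confirmed excisants will be reported separately from excision frequency.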